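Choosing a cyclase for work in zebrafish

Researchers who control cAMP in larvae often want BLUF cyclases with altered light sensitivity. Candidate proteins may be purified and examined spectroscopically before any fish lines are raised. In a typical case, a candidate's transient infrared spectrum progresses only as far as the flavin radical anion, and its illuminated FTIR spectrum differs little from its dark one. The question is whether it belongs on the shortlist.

Measure the candidate's catalytic rate under continuous blue light before ranking it. Rejecting it on these spectra risks losing an enzyme whose efficiency rivals the original.

A laser experiment reports the yield from a single excitation. Under a lamp, a two-state model gives the lit fraction as f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lit-state lifetime τ. When τ runs to seconds, even a small Φ can support considerable occupancy. Weak FTIR bands cannot close the case, because they reflect only the change in occupancy. A sample that starts partly activated has less room to change.

Work through the following procedure with wild type in parallel.

1. Overlay visible spectra collected in darkness and during sustained exposure. Look closely, as a useful red shift may be only a fraction of the usual 10 to 15 nm.
2. Assay all candidates, shifted or otherwise, with the lamp on throughout. Link pyrophosphate formation to NADH consumption and monitor 340 nm.
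3. Repeat in darkness and compare absolute rates. Excess dark turnover suggests a pseudo-lit population, which could also raise cAMP in unilluminated larvae.
4. Collect initial rates over a range of ATP concentrations, [S], at known enzyme concentration, [E]. Fit v = kcat[E][S]/(KM + [S]) and tabulate both constants and kcat/KM. Equally efficient enzymes can differ at saturating ATP.
5. Cross-check with reactions that are illuminated and quenched before the detection reagents go in.

Pending these measurements, record that no light state was observed, that structural changes were slight, and that function remains untested.

Support for this caution is limited, and neither low yield nor pre-activation is a proven cause. The red shift is only an indicator. Nor should a tyrosine pKa cutoff replace the assay for fluorinated candidates, since fluorination also alters reduction potential and BLUF proteins differ in the acidity they tolerate.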